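Gold-tagged antibodies can leave a kidney basement membrane almost bare under the electron microscope, although fluorescence shows that their target is there. The bulky particles probably enter the mesh poorly, and a control on an exposed cell surface gives no warning.

Protein chemists can be similarly misled. A quick acid treatment that serves for several bacteria yields far fewer identified peptides from Staphylococcus aureus than beating with beads does, possibly because the wall is incompletely broken. Success on accessible material says little about tougher material.

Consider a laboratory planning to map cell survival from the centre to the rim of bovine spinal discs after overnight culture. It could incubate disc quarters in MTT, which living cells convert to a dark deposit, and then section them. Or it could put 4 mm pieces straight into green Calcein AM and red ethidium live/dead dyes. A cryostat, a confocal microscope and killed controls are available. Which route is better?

Both send reagents into tissue of uneven density. The rim, or outer annulus, corresponds to the basement membrane or bacterial wall, so a false ring of death is the risk.

Which reagent fails has to be learned by experience. Calcein misses living cells there, probably through poor entry, while ethidium still works, giving about 3% viability instead of 90%. Killed controls cannot expose this.

For a continuous map, choose MTT: 0.5 mg/mL for three hours at 37°C, shaking, with endplates removed, then section and counterstain with DAPI. If you use calcein, first give the pieces an hour in 1 mg/mL Collagenase P at 37°C. Either way, confirm that fresh tissue reads alive in every region.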